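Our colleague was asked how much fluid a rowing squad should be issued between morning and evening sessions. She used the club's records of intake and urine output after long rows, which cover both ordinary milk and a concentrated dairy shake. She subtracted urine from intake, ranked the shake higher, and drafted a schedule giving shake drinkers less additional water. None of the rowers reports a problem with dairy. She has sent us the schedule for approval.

Do not cut the water allowance yet. After hard rowing, a concentrated shake can be incompletely absorbed even by people who normally tolerate dairy, and the water apparently saved may leave in stool. Her retention figures are upper bounds.

Repeat the collections with stools weighed for each drink, and subtract 75–90% of their mass along with urine, sweat and breathing losses. Meanwhile, ask the rowers about bowel movements. One extra 700 g loose stool among five rowers would erase about 120 ml of average saving. Change the schedule only if the advantage survives the full balance.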